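Protein chemists tend to assume that when light scattering stops rising after a thaw, their additive has worked. It may only have halted the growth of clumps that already contain most of the protein, leaving almost nothing rescued.

Fly neurobiologists can be similarly reassured by long nerve branches in ageing mutants. Their stain shows nerve membrane, which persists while synapses decay, so a deteriorating connection looks healthy. Neither signal depends on the thing that has failed.

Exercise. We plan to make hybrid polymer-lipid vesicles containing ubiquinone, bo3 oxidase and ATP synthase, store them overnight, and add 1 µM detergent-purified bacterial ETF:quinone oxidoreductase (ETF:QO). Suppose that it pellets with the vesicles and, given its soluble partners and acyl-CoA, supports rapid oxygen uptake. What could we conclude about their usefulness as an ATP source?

Solution. Both observations concern steps before the desired one. Binding, like branch length, shows presence. Respiration, like steady scattering, can look satisfactory after the damage is done, because it continues without a proton gradient. Calling these vesicles an ATP source would overstate the evidence.

In ordinary liposomes, ETF:QO added afterwards at 0.5 µM or more transfers electrons but impairs ATP synthesis, probably through leakage. Suspect this in hybrids, and test it by titrating ETF:QO into vesicles making ATP from NADH through the dehydrogenase NDH-2. For the working preparation, incorporate ETF:QO with the oxidase and synthase before removing detergent, starting from the liposome ratio of 30 µg per mg, and measure ATP with and without an uncoupler.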